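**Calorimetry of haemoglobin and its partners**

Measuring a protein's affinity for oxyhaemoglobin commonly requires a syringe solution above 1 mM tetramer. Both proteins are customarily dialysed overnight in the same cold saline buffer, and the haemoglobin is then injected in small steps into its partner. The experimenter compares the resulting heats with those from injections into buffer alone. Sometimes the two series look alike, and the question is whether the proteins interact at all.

Such a result is inconclusive. Concentrated oxyhaemoglobin autoxidises even at 4 °C, and the resulting oxidants probably damage binding surfaces overnight. Adding reductant afterwards may not help, so begin with fresh proteins and include 1 mM β-mercaptoethanol throughout dialysis. Alternatively, especially for partners that depend on disulphides, gel-filter both without reductant and immediately inject 600–800 μM partner into 20–40 μM haemoglobin. Subtract the matching blank either way. The evidence is qualitative and limited to one system, but a known binder that recognises only the new haemoglobin shows that handling was responsible.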